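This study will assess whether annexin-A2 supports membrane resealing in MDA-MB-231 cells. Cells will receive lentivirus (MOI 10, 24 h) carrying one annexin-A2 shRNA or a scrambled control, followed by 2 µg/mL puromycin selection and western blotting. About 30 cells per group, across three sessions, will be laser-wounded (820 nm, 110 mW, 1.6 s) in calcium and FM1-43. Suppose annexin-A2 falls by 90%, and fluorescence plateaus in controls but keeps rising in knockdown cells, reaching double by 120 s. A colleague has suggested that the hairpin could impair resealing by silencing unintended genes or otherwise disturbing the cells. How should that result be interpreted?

Let's start with what the dye tells us. FM1-43 keeps entering while the wound is open, so a plateau means resealing, and a continuing rise means that resealing is delayed or has failed. Could knockdown cells simply have more membrane to stain, or take up more dye by endocytosis? More membrane would mainly raise the plateau, and endocytosis is unlikely to double the signal within two minutes.

Now we take the colleague's point. Both groups experience lentivirus, puromycin and hairpin expression, so the scrambled control covers most general disturbance. It doesn't cover genes silenced through this hairpin's particular seed sequence, and the western blot can't exclude those either.

What would that alternative require? The hairpin would have to suppress another repair component, or weaken the cells, enough to prevent resealing, while the 90% loss of annexin-A2 contributed little. Seed effects are common, but they are usually partial reductions scattered across many genes. Against that, we have near-complete removal of an abundant protein that binds phospholipids when calcium enters and has an established role at membrane wounds. The defect is just what its loss predicts, so an off-target explanation is possible but considerably less likely.

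We should read the result as good evidence that annexin-A2 supports efficient resealing in MDA-MB-231 cells under these conditions. The doubling describes dye entry and doesn't mean that repair is exactly halved. A second hairpin or rescue with shRNA-resistant annexin-A2 would make the attribution firm, and we would expect either to confirm it.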